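To time a second challenge to stressed Bacillus cells, you must know when their stress response is fully on. The energy poison CCCP induces it within tens of minutes, but mycophenolic acid takes hours, probably because it acts indirectly. A timetable copied from the quick case therefore makes a strong, late response look feeble.

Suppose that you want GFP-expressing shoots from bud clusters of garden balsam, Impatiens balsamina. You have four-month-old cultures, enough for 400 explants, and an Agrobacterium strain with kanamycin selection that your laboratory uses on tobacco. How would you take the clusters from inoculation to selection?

An untried tissue could easily inherit a familiar one's timing, and with it a premature verdict.

| Bacillus | Balsam |
|---|---|
| CCCP schedule | Tobacco's short co-culture |
| Slower stressor | Possibly slower clusters |
| Response underestimated | Transformability underestimated |

Waiting has an extra cost here, since Agrobacterium can overgrow the tissue.

In Impatiens walleriana clusters, two or three days achieves little, whereas six or seven works, and nobody knows why. Nearly dry paper protects them for up to ten days. Balsam may differ, so test it. Put ten clusters per dish on agar-free filter paper with about 40 µL of medium, and co-cultivate four dishes each for three, five, six, seven and nine days. Score at a common time after inoculation, repeat, and adopt the shortest period giving near-maximal GFP and healthy regeneration.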